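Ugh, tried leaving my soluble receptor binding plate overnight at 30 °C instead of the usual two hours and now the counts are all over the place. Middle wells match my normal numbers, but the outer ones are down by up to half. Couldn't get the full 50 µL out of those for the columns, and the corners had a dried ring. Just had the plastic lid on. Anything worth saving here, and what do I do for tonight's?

The outer wells evaporated, as a loose lid won't hold moisture overnight at 30 °C. Discard those readings, since drying concentrates salt, detergent and tracer and can damage the receptor, so a volume correction won't rescue them. Keep the middle wells as provisional data if they gave full volume and have matching nonspecific controls. Exclude by position and volume, checking the second ring too.

The safest repeat is your usual two hours. If tonight's has to run overnight, make these changes:

- Press an adhesive foil seal firmly around every well, or use capped tubes.
- Fill the perimeter wells with water and keep samples in the interior.
- Put the plate in a closed, prewarmed box with wet paper towels.
- Spin it briefly before unsealing to recover condensation, then mix gently.

Put identical controls at the center and the outermost sample positions. If their volumes and counts agree tomorrow and match your two-hour values, you can carry on with overnight runs.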